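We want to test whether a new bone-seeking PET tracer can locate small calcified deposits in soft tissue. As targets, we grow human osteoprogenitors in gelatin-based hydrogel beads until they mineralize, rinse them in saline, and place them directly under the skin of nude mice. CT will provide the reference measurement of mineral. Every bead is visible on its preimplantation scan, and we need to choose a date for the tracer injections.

CT measures starting mineral plus deposition minus resorption. Waiting helps only while deposition exceeds resorption. These beads receive no osteoinductive factor to sustain deposition, so their mineral may be visible in weeks 1 to 3 yet largely gone from about week 5. A late scan could then make a good tracer look useless.

Therefore, inject and image by week 3, or add BMP-2 at implantation if the target must last. Evidence for this timing is thin, so first scan a few implants weekly through week 5 and choose a date before their mineral declines.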